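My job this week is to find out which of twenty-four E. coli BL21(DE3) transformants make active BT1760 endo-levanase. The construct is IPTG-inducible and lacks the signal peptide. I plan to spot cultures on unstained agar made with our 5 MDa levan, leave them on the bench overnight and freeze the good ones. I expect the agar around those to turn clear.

These spots will be living cultures, and the clear centre I am picturing is what concentrated purified enzyme gives. Cells expressing this construct can instead make a wide turbid halo containing fructo-oligosaccharides, probably because partly digested levan clouds the agar. If I insist on clearing, I could throw away working transformants. Both kinds of zone must go on my shortlist.

I will dialyse the levan so that small sugars do not confuse the analysis, then add it at 5 g/L to LB agar with the plasmid's antibiotic and 0.5 mM IPTG. Each overnight culture gets a 5 µL spot. An empty-vector culture goes alongside to show what the host does alone. If we have purified enzyme, I will also spot about 20 µg in 5 µL, remembering that the cultures need not resemble it.

After a night at room temperature, I will record turbid and clear zones in separate columns. Then I will cut small plugs from each zone, its border, distant agar and the control, and melt them at 100°C.

Thin-layer chromatography will tell me what happened to the levan. I will load 0.5 µL of each melt on silica beside levan, fructose, sucrose, 1-kestose and nystose. In the fume hood, I will develop the plate twice in chloroform, methanol and water at 90:65:15 by volume. To reveal the sugars, I will dip it in water-saturated butanol containing 3% urea and 1 M phosphoric acid and heat it at 120°C for 10 minutes.

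Intact levan remains at the origin. A ladder of oligosaccharides missing from the distant and control plugs indicates endo-cleavage. Fructose alone would suggest exo-cleavage, although long endo-digestion releases it too.

I will freeze every transformant whose zone gives that ladder, however cloudy its halo looks.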